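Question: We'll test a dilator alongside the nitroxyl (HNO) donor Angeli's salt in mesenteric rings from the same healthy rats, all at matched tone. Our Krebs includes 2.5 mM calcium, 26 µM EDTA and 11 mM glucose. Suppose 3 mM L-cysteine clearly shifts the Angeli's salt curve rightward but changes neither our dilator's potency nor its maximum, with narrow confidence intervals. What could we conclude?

Best answer: Unequal preconstriction is the usual objection, but you are matching tone.

Your inference rests on a scavenger doing nothing, which deceives if the medium lets its target escape. In these arteries, cysteine can miss authentic HNO in chelator-free buffer, probably through oxidation by free copper. Your buffer contains EDTA, which restores the inhibition, and the shifted reference curve would show that scavenging works in this very group.

You could therefore read the result in the ordinary way, as evidence against extracellular HNO mediating your dilator's effect. Report the changes in pEC50 and maximum for both agents, with their confidence intervals.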